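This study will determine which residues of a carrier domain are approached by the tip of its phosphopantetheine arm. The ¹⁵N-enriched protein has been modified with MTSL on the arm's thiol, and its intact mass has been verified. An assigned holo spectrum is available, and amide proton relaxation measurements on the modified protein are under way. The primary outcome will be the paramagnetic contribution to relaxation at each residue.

A separate ATSL sample is a customary baseline, but its altered head group can confine the arm to two long-lived states, splitting key peaks in a chemically uniform sample. Using either component would overstate distances. We will therefore reduce the MTSL sample itself after paramagnetic acquisition, using fivefold excess ascorbic acid for two hours at 25 °C. Once the pH is verified and recovered signals are stable, we will remeasure and report Γ₂ = R₂(paramagnetic) − R₂(reduced). Since the supporting evidence is sparse, we will accept the reference only if it shows single peaks close to those of holo.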